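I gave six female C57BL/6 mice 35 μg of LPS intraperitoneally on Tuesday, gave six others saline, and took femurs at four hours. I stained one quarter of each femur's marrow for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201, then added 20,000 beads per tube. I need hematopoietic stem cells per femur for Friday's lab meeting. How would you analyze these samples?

Apply one gate to all twelve mice: live singlets, Lin⁻, c-Kit⁺ Sca-1⁺, then CD48⁻ CD150⁺. Your count per femur is (gated events ÷ bead events) × 20,000 ÷ 0.25.

Resist adding CD201 or using it instead of Sca-1. It drops substantially by your harvest time, so you would present a loss of cells that are still there. Put its intensity, positive percentage and both subset counts on a separate slide.

Expect similar totals between groups. That expectation rests on little evidence, so check your Sca-1 and c-Kit overlays before Friday.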